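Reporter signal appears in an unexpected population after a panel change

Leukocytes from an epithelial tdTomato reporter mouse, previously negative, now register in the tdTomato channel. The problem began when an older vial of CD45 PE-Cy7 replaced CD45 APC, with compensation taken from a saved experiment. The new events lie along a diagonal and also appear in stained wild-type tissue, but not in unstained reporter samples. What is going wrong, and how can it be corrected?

The old PE-Cy7 has most likely degraded. Light, age and fixation reduce energy transfer from PE to Cy7, so the tandem emits more light as plain PE, which is detected in the tdTomato channel. The saved compensation cannot account for that extra spillover. The false signal scales with CD45 staining, producing the diagonal, and its presence in stained wild-type tissue but absence from unstained reporter samples rules out real reporter expression.

The saved matrix could also be wrong even with an intact dye, because tandem lots and detector settings differ. These steps separate the two and correct both:

1. Stain wild-type leukocytes with the old vial alone and, if available, a fresh vial alone. View them uncompensated at identical settings. A higher ratio of tdTomato-channel to PE-Cy7 signal with the old vial indicates degradation, and that vial should be replaced. Similar ratios point to the saved matrix.
2. Calculate new compensation using the same antibody vial as the samples, with matching fixation and light exposure. Use unstained reporter cells containing positive epithelium for the tdTomato control. Each control should be at least as bright as the samples.
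3. Set the tdTomato gate using fully stained wild-type tissue. Compensation should remove the diagonal, but it cannot remove the spread that may obscure dim positives.
4. If a fresh vial also deteriorates during staining, keep the cells cold and dark and acquire promptly. Keep any fixation brief and wash out the fixative.

The most dependable fix is to return to CD45 APC, or use BV421 if APC is now occupied. CD45 is so abundant that even slight breakdown of a PE tandem is conspicuous beside tdTomato.

Existing files may be recoverable by recompensating with a single-stain control from the old vial, ideally recorded on the same day and at the same settings. Bright epithelial cells should remain interpretable, but any conclusion about dim tdTomato in leukocytes needs a repeat with the corrected panel.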